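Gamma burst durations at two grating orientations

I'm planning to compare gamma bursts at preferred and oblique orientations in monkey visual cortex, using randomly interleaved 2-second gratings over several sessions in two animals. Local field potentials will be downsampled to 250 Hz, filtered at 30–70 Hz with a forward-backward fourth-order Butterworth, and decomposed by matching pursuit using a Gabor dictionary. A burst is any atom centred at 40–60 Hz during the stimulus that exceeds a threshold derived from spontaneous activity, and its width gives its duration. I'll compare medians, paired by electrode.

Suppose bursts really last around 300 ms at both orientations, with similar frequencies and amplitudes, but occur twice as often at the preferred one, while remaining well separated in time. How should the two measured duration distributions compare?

I need to work out whether burst rate can leak into a measurement of width. Matching pursuit was designed for signals that are sparse sums of localized waveforms, and reading one atom as one event assumes that each event resembles an atom and overlaps little with its neighbours. Separated gamma bursts of about 300 ms fit that description reasonably well.

My first concern is the filter, which could smear the bursts or make them ring. But a 40 Hz passband has a response lasting some tens of milliseconds, while a 300 ms burst occupies only a few hertz. Centred at 40–60 Hz, it passes almost unchanged, and forward-backward filtering adds no phase distortion. Sampling at 250 Hz is also ample. I would worry about events lasting a cycle or two, but these last about fifteen cycles, and any slight broadening applies to both orientations.

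My second concern is that the algorithm is greedy. It could cover two bursts with one long atom, and more frequent bursts would offer more opportunities. For that atom to win, though, it must capture more energy than an atom fitted to a single burst, despite spanning the empty gap. That needs closely spaced bursts with well-matched frequency and phase. With gaps comfortably longer than the bursts, the single-burst atom generally wins, and occasional mergers would affect the upper tail much more than the median. Crowded bursts would be a problem, but these are well separated.

I therefore expect the two duration distributions to overlap closely, with medians near 300 ms, subject to the dictionary's scale spacing and my definition of width, and paired differences near zero. Similar amplitudes mean that the threshold selects bursts alike in both conditions. The preferred orientation should yield about twice as many bursts, with essentially the same distribution once normalized.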